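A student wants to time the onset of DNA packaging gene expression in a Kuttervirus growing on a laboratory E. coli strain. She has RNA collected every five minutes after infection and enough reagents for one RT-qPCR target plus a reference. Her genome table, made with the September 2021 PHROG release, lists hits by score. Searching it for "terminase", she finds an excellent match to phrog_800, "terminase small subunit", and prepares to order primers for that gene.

**1. Does the excellent match make this a suitable packaging marker?**

No. The score measures resemblance to a family and says nothing about whether that family was named correctly. This label is probably wrong. In Kuttervirus, the phrog_800 gene lies far from the usual adjacent terminase genes, sits among nucleotide metabolism genes and encodes a protein matching deoxynucleoside kinase structures. Such an enzyme would help supply DNA building blocks before and during replication, so her assay could make packaging gene expression appear to start too early.

**2. What should she do before ordering primers?**

She should first confirm membership by building HHblits profiles against UniRef30 and comparing them with PHROG, requiring probability of at least 80% and an E-value of at most 1e-4. Next, she should scan the entire table for repeats of normally single roles. If there are two small terminases, the one beside the large subunit is favored.

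She should then search all profiles against pdb70, including those with confident names. Hits count if probability exceeds 80% and the E-value is below 1e-3, provided they cover more than one small domain. Finally, she should read the neighbors. Thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase would all fit a role in nucleotide supply.

If structure and context agree, she should write "putative deoxynucleoside kinase", recording the original label, release and evidence. If they conflict or reveal nothing, she should write "uncertain". Location alone cannot decide, because phage genomes are mosaic.

**3. How can she check the decision, and which gene should she measure?**

She should confirm that relatives have the same arrangement and that another gene supplies the small subunit. Relatives bearing the same database label are not independent evidence. Her primers should target the adjacent terminase pair. The kinase assignment remains computational, so its activity, substrate and timing are still inferred.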